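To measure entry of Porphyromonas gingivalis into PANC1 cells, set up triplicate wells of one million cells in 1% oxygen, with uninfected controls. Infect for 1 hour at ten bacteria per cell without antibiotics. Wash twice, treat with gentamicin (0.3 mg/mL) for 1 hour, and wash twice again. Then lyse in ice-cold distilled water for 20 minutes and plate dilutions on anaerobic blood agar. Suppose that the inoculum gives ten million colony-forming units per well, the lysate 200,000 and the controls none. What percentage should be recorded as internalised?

The arithmetic gives me 200,000 out of ten million, or 2%, but I need to trace which bacteria become those colonies. After infection, they are free, attached or inside cells. Washing removes most free ones, but P. gingivalis adheres well to cells and plastic, so I'm relying on gentamicin to kill the remainder.

That step is doubtful. Aminoglycoside uptake depends on respiration-driven membrane energisation, and anaerobes such as P. gingivalis are intrinsically poorly susceptible. Even at 0.3 mg/mL, I can't assume that one hour in low oxygen clears them. If just 2% of the inoculum stayed attached and survived, it would explain every colony, and that is plausible. Those survivors would enter the lysate and grow alongside the internalised bacteria. Uninfected controls cannot reveal them.

Some internalised bacteria could also be lost through intracellular killing, incomplete lysis or air exposure, but I can't assume those losses cancel the surface survivors.

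I would record 2% as viable cell-associated bacteria recovered after gentamicin, which probably overstates entry. The internalised percentage can't be determined here. I would repeat with gentamicin plus metronidazole, around 0.2 mg/mL, confirming killing in cell-free wells under identical conditions and checking surface survival with entry blocked at 4 °C.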